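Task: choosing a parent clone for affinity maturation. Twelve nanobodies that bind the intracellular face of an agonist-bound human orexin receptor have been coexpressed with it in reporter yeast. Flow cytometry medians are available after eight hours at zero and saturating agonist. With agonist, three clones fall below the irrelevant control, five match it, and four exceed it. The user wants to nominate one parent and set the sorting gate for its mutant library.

The usual choice is the dimmest clone, followed by sorting for still dimmer variants, but this assumes that tighter binding always lowers output. A stabilizer may also chaperone receptor to the yeast surface. In the unsaturated range, the net change approximates the gain in surface receptor multiplied by the share of signaling each receptor keeps. Better binders can therefore be brighter, even more than tenfold, and a dim gate would select against them.

Remedy: Compute background-subtracted clone-to-control ratios at each agonist condition. Retain inhibitors and any clones that reproducibly reach about twice the control maximum with normal basal output. Choose the parent by agonist-affinity shift and lack of effect on an unrelated receptor.

Let that parent's behavior set the gate. For an enhancer, collect variants brighter than the parent with agonist, then keep those at control baseline without agonist. For an inhibitor, collect dim variants.

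Limits: This scheme is extrapolated from a few related clones on one receptor. Measure surface receptor and binding for the winners before treating brightness as improved affinity.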